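Laboratory stocks accumulate properties unrelated to their present use, and these can pass for experimental results. A viral mutant and its repaired control may match their descriptions at the gene of interest while differing at many other sites, through passage and plaque purification. Those unseen differences can create an apparent effect of the gene or conceal a true one.

Similarly, E. coli K-12 no longer makes its O-antigen surface sugar but keeps several genes for it. They can hamper the attachment of foreign sugars to a protein, possibly by diverting precursors, so a sound pathway looks inefficient. In each case the background helps to write the result.

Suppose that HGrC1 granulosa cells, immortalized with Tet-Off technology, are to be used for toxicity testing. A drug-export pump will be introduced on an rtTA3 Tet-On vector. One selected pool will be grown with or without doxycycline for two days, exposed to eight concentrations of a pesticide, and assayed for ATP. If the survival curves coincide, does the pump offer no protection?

The comparison presumes that a previously modified stock leaves the new construct alone, although inherited machinery acts on anything it recognizes. The untreated pool resembles the repaired virus in being a control of unverified character. The counterpart of the leftover sugar genes is tTA, the Tet-Off activator. Both arms would make the pump and could be equally protected, so a useful defense would be declared useless. Sequencing the new construct would reveal nothing, since the cause lies in the host.

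HGrC1's resident tTA drives Tet-responsive transgenes in the absence of doxycycline, and supplying rtTA3 does not prevent this. Expect plenty of expression at baseline and probably little more after treatment. Measure pump transcript against a reference gene in both arms. If it is abundant without drug, regard the vector as constitutive, omit doxycycline, and compare survival in several pump clones and identically selected clones carrying only a fluorescent protein.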